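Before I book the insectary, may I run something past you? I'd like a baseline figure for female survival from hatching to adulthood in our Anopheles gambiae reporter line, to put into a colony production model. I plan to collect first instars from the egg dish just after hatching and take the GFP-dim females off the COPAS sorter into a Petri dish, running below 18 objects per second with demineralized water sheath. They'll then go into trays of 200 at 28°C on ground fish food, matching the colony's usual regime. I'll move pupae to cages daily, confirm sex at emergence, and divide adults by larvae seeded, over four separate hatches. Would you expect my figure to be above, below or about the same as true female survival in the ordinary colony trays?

My first thought is about the same, since you're following the same line from hatching at the colony's usual density, temperature and diet. The one thing your larvae go through that colony larvae don't is the sorter, and if pressure, shear or the laser injured them, your figure would come out low.

For that to matter, though, a single pass would have to kill or lastingly weaken at least several larvae in every hundred. The COPAS is built to pass small animals alive. Its channel is wide compared with a first instar's body, it runs at low pressure, and each larva crosses the beam in roughly a millisecond. Yours travel in demineralized water and go straight into a dish, so I can't see that being much rougher than pipetting. Any stray loss should be small beside the ordinary variation between trays, and sexing at emergence will reveal any missorted males.

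So I'd expect about the same survival as females in the ordinary trays. Book the insectary, and use the mean and spread of your four hatches in the model.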